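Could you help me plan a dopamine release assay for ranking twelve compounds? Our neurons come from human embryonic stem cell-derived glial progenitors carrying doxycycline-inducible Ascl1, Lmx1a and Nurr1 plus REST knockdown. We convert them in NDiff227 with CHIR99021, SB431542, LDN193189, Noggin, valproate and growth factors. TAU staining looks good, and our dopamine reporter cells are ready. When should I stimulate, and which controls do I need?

Your assay depends on having enough dopamine-producing cells, so fix the conversion medium first. Your current one can produce plenty of TAU-positive neurons with very few expressing tyrosine hydroxylase (TH). Replacing both the base and the additives should raise TH efficiency by about an order of magnitude.

Give 2 µg/mL doxycycline in glial medium one day after transduction, and keep it in every feed. From day 3, use Neurobasal with B27, 2 ng/mL GDNF, 10 ng/mL NT-3, 2 µM LM22A-4 and 0.5 mM dibutyryl-cAMP. Drop CHIR99021, SB431542, LDN193189, Noggin and valproate. That cocktail helps fibroblasts convert, but it works against you in glial progenitors.

This advice rests on few replicates, so keep some wells in your old medium and compare TH cells per well at day 14. Confirm identity with DDC staining.

Try potassium stimulation around day 21, with buffer-only wells, unconverted glia and potassium-treated reporter cells alone as controls. Rank compounds only once release clearly exceeds those controls. Release does not prove maturity, and pacemaker firing may still be missing at five weeks.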